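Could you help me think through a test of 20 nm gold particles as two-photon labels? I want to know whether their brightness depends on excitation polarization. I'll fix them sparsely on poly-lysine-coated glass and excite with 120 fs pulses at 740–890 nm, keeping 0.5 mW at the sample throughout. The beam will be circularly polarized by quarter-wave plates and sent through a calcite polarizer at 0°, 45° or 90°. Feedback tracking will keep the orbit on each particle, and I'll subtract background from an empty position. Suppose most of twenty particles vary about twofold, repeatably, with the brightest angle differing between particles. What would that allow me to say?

Two-photon luminescence from gold scales roughly with the fourth power of the local electric field. A perfect sphere would respond equally to every linear polarization in the sample plane, but real 20 nm particles are faceted, often slightly elongated and sometimes paired. Their field enhancement depends on direction, and a difference of only about 20% in local field gives twofold brightness. On poly-lysine, each is held at its own random orientation.

The same nonlinearity makes it natural to ask whether turning the polarizer changes the excitation, through residual ellipticity or the dichroic. To produce a twofold signal change, intensity would have to vary by roughly 40%, whereas you hold the sample power at 0.5 mW. More decisively, an instrumental bias would favour the same angle for every particle. Yours peak at different angles through the same optics, so that explanation fails. Tracking keeps each particle centred, and repeatability argues against bleaching or reshaping during the series.

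You can therefore say that most of these immobilized particles have polarization-dependent two-photon brightness, varying about twofold over the angles tested, with a preferred direction particular to each. Their full contrast may be greater, since three angles can miss the maximum and minimum. Randomly oriented shape anisotropy is the natural explanation. As labels, their brightness under linear polarization will partly report orientation, and circular excitation will average out the in-plane dependence if you want a steadier signal.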